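A heme biochemist would naturally assume that a mild detergent leaves a protein's binding site intact. From my reading, it can remove one cysteine contact while the heme stays put, possibly by separating subunits. The normal protein then looks like its own cysteine mutants.

Photochemists have a similar trap. Concentrated ascorbate, there to donate electrons, can dissolve the dye aggregates needed to make hydrogen, probably by replacing their counterions. Both times, a bulk component alters the assembly it was supposed to serve.

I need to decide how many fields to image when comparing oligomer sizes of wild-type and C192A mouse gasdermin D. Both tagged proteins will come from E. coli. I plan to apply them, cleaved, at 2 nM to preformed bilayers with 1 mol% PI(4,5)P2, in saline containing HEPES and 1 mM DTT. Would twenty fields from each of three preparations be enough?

Every replicate would share one additive in enormous molar excess. Small chemical effects grow at such ratios, and replication just repeats them. DTT is my detergent or ascorbate, and the membrane-bound oligomer is what I could lose. I might size a few unrepresentative survivors and miss a real difference between the proteins.

The analogies can't give me a mechanism, but 1 mM DTT can sharply reduce stable membrane association at this protein concentration. Trying a second reductant, as one would a second detergent, is no escape, since TCEP and 2-mercaptoethanol can do it too. Reports conflict, so I need a pilot.

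I'll leave reductant out, account for what the stocks contribute, and add 1 mM to a matched sample. I'll count spots per area first, set the number of fields from the reductant-free density, and only then fit brightness. Since even bacterial protein can be S-acylated, mainly at Cys192, I'll also run hydroxylamine capture on both proteins before assuming there is a free thiol there to protect.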